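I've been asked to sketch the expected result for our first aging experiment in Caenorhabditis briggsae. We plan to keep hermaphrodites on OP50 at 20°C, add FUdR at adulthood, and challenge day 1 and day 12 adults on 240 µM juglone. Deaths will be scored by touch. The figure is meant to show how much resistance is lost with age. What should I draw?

Whatever line I put between those ages, I'll be assuming that nothing turns in the interval. Yet the first stage sampled needn't be the strongest. Anything still improving at the first measurement can rise, fall a long way, and finish above where it began.

Here that would put the old worms on top, and we'd report that aging toughens them while missing the entire fall.

This can happen in C. elegans, where juglone resistance can be poorest on day 1 and best near day 3. Perhaps the youngest adults take in more juglone, but that's untested. I can't dismiss early gains as feeding effects, either, since resistance to severe peroxide can rise even when feeding is impaired. Labs get mixed results in that species, so for C. briggsae I have only a suspicion to check.

I'll tentatively draw day 3 highest, day 12 lower and day 1 lowest, with no numbers on the survival axis. Then I'll pilot days 1, 3, 5, 8 and 12 on one fresh plate batch, compare the rankings under paraquat and heat, and measure loss from whatever peak we find.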